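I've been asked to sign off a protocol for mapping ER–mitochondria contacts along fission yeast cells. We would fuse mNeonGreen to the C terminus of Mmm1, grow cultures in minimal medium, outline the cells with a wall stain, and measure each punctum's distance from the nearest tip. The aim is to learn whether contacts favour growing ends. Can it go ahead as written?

What tells me that a dot on this map is a contact? Only the tag, whose reputation we're borrowing from another species. A marker is known to be exclusive only where someone has looked, and elsewhere it may collect unrelated things under one name. I'm reminded of anti-CD4, given to mice to remove helper T cells. It can also slow a transplanted myeloma, probably because the tumour carries CD4 too.

Mmm1 is anchored in the ER, so it needn't have a mitochondrion nearby to cluster. Even in budding yeast, C-terminal tagging leaves about one cell in four with foci lacking both mitochondria and detectable ERMES partners, while growth and mean counts can look fine. Nobody knows why, so for fission yeast I have only a suspicion. Still, if such foci gathered near tips, I'd report a preference that contacts don't have.

I'll ask for endogenous Mdm12 or Mdm34, tagged at the C terminus, together with a matrix marker. We'll image whole cells at 0.2–0.3 µm spacing and check association slice by slice, accepting adjacency because the foci sit on the surface. If we must keep Mmm1, each mapped focus has to adjoin a mitochondrion, ideally with a second subunit present, and we'll report the fractions of foci rejected and cells affected.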